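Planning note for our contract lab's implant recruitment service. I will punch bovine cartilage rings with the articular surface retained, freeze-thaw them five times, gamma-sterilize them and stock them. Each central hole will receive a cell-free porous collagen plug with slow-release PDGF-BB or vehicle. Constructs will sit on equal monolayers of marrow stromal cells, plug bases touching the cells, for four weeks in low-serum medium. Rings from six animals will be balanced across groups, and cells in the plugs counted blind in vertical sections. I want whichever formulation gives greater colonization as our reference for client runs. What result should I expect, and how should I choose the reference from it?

Five freeze-thaw cycles followed by gamma sterilization leave no viable chondrocytes, so the stromal monolayer is the only source of cells. Entry will be mainly through the plug base, and the retained articular surface does not obstruct that route. Any growth factors remaining in the cartilage are shared between groups because donors are balanced.

Stromal cells moving through porous collagen at a net rate of perhaps tens of micrometers a day would advance several hundred micrometers to a millimeter or so in four weeks. Assuming plugs a few millimeters tall, that gives countable entry with little chance of vehicle plugs filling completely in low serum. Oxygen diffuses across such distances in an hour or two, and dead cartilage consumes none, so a single cell layer beneath the construct is unlikely to suffocate.

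Free PDGF-BB would diffuse out over roughly a day to a few days, but slow release prolongs the exposure, and the responding cells are touching its source. It is both a chemoattractant and a mitogen for marrow stromal cells. Just two extra doublings in four weeks would quadruple the count, so proliferation could contribute as much as migration. That would confound a claim about chemotaxis, but the stated criterion is colonization, to which both entry and subsequent growth legitimately contribute. Equal starting monolayers and blind counts make that comparison fair, while vertical sections distinguish cells inside the plug from a layer coating its base.

The expected result is therefore more cells in the PDGF-BB plugs, densest near the base and probably extending deeper, with the size of the advantage depending on dose and release rate. There is little risk that this design would misrank formulations that differ substantially, so the experiment should proceed as planned. Compare counts within each of the six donors and adopt the formulation with consistently greater colonization, most likely PDGF-BB, as the reference.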